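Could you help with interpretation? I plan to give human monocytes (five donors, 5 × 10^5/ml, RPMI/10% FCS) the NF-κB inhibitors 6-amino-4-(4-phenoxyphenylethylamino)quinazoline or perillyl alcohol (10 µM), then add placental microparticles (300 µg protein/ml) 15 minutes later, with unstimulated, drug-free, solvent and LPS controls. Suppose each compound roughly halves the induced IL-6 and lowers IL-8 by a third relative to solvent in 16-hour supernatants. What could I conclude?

My first question is whether fewer living cells could explain the lower cytokines. Each compound would have to remove roughly a third to a half of the monocytes early in the incubation, beyond any solvent effect. Perillyl alcohol generally needs hundreds of micromolar or more to kill cells, so that seems unlikely at 10 µM in serum. The quinazoline can inhibit mitochondrial respiration, but stimulated monocytes in glucose-containing medium can lean on glycolysis. A viability stain at harvest would confirm this, though I don't expect death to explain both results.

I also wonder about specificity, since neither compound is a selective, direct NF-κB blocker. Agreement between unrelated structures is reassuring, although they could share upstream effects, such as on calcium signalling. That limits how firmly I'd name the target, and showing reduced p65 nuclear entry would strengthen the link.

I'd conclude that both compounds partly suppress microparticle-induced IL-6 and IL-8, consistent with NF-κB contributing to the response. I wouldn't read a half and a third as the fractions that depend on NF-κB, or the remainder as proof of another pathway, because inhibition may be incomplete.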